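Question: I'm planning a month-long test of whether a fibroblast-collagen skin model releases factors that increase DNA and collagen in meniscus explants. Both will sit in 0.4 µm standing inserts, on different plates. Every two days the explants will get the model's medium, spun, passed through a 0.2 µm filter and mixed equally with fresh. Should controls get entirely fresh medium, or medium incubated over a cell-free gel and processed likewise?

Best answer: Weeks of culture, a motile source population and bulk endpoints can be a troublesome combination, because cells that migrate are counted as recipient growth. In shared wells, fibroblasts can reach the other insert by about three weeks and lay matrix over its contents. Not every lab finds this, so check it whenever you use that layout.

It requires some way for living cells to make the trip, however. Your tissues occupy different plates and only filtered liquid passes between them, so any additional cells belong to the meniscus.

Choose the second control, as is standard for conditioned medium. It matches the ageing at 37 °C, exposure to collagen and losses on the filter. Feed both groups on the same schedule, and assay DNA and collagen as usual.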